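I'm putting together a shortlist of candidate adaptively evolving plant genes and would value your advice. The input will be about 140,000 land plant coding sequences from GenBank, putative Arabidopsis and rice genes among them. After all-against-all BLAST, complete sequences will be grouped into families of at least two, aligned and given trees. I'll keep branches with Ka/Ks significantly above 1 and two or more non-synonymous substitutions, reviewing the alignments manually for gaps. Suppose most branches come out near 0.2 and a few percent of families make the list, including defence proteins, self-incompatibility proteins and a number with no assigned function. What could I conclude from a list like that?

Consider what a sequence experiences in the plant. If it is translated and useful, most amino acid changes harm its carrier and are removed, giving ratios near 0.2. A defence protein meets changing pathogens, and a rare self-incompatibility allele finds more mates, so replacements in these can spread faster than silent changes.

A putative gene might never be translated at all. Selection would then be blind to its codons, and it would drift towards a ratio of 1, only occasionally exceeding it significantly. Requiring homologues and reviewing alignments removes more such cases. A wrong reading frame or exon boundary could still produce an individual false hit, but annotation errors would have to be pervasive to explain the list, which fits poorly with the recovery of well-characterised proteins.

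Likewise, a duplicate released from constraint only approaches 1, although testing many branches will let some through by chance.

The list would therefore support widespread purifying selection, with a small minority of families being credible candidates for adaptive evolution on particular branches. The defence and self-incompatibility hits suggest that the screen detects real biology. The unassigned genes belong on the shortlist, with transcript evidence and reading frame checked before experiments. The percentage is not the overall frequency of adaptation, because whole-gene averages miss selection confined to a few sites.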